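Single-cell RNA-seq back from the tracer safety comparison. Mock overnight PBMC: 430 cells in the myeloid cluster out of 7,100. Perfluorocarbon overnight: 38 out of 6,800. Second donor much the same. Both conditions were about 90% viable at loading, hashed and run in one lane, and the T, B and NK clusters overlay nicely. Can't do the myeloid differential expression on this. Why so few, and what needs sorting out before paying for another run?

Most likely the monocytes took up the tracer and stuck to the plastic, though they may also have died before loading. Overnight labeling can cut the measured monocyte fraction roughly tenfold while sparing lymphocytes, and 90% viability only describes the cells you recovered. Your drop from 6% to 0.6%, repeated in a second donor, could be your main safety finding.

The mechanism is uncertain, so I'd check in this order:

1. Reopen the unfiltered data. Look for LYZ, TYROBP and FCER1G among barcodes rejected for mitochondrial content, low counts or ambiguous hashing. If the missing cells are there, revised filtering may rescue some.
2. Review the preparation. Tracer-laden cells gain density and side scatter, so a gradient or sort gate could exclude them. Use plain washes and wide gates.
3. Run a flow pilot with mock and three tracer doses at 4 hours and overnight. Use counting beads, CD45, CD33, HLA-DR, CD14, annexin V and a viability dye, counting floating and detached cells separately. Gate on CD33 and HLA-DR, since uptake may dim CD14.

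If the monocytes are on the plastic, try harvesting both arms with cold PBS containing 2 to 5 mM EDTA and confirm that recovery improves. Use low-attachment plates, but expect that losses may persist even with scraping. If they are dying, reduce dose or duration, and test the emulsifier alone and the tracer for endotoxin.

Book sequencing once you can account for the loss, aiming for at least several hundred monocytes per condition from four or more donors. At your current frequency, 300 would take about 54,000 labeled PBMC. Enrichment helps numbers but only profiles survivors, so include a time point before they disappear.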